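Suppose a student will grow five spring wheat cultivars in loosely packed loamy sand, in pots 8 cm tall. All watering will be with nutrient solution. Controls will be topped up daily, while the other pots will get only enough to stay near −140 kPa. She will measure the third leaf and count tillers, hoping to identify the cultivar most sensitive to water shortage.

**1. What besides water could differ between her treatments?**

The dry pots will get less nitrate, and their penetration resistance may roughly triple despite the loose packing. Resistance like that reduces leaf length and tillering in amply watered and fertilised wheat, with cultivars affected unequally. Some cultivars may also dry their pots sooner.

**2. What should she add to her plan?**

She should match nutrient doses and drying rates, and sow spare pots. When plants have dried these to the target, she should drive a 2 mm, 30° cone penetrometer to 50 mm and compare with wet pots. If both read low and alike, she needs no hardening control. Any clear rise deserves attention, as wheat is stunted at 0.75 MPa and possibly below it.

**3. If resistance rises, what can she conclude?**

She knows the soil hardened. That may account for much of the lost growth, but the proportion isn't established and probing cannot supply it. She should present resistance and matric potential together and call her worst performer the most sensitive to soil drying.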